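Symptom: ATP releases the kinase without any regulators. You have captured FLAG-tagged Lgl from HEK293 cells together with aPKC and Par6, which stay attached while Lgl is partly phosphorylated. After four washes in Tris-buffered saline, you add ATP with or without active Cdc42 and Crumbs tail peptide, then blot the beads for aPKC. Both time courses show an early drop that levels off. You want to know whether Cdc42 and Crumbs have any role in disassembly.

The washes may have emptied the kinase's nucleotide pocket. A kinase holds ADP after transferring a phosphate, and losing that ADP may be the slow step that regulators control. If washing has already removed it, ATP enters freely and the regulators look dispensable. Reload the complex with ADP and Mg²⁺ before looking for lost partners.

1. Move the beads into 20 mM Tris pH 7.4, 150 mM NaCl and 10 mM MgCl₂.
2. Incubate half with 10 µM ADP and half without nucleotide. Extend the loading time until release by ATP alone stops decreasing. Do not wash in nucleotide-free buffer afterward.
3. Divide each half among buffer, 100 µM ATP, regulators, and ATP plus regulators. Use 1.4 µM constitutively active Cdc42 with 100 µM GTPγS, and 100 µM Crumbs C-terminal peptide. Also test each regulator separately. Free ADP competes with ATP, so match their ratio across preloaded reactions.
4. Include a reaction with AMP-PNP replacing ATP to check whether nucleotide binding is enough.
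5. Sample from zero to 15 minutes at 16 °C. Warmer, longer incubations can let regulators release kinase without ATP.
6. Normalize retained aPKC to bead-bound Lgl and to time zero. Fit F(t) = P + (1 − P)exp(−kt), where k is the release rate constant and P is the resistant fraction. Without preloading, 1 − P roughly estimates the empty fraction.

If ADP loss was responsible, preloading will shrink the early drop, and ATP with both regulators will restore release. Report this as regulators promoting ATP-dependent disassembly of the ADP-loaded complex. Faster nucleotide exchange remains an inference until you measure ADP dissociation directly. If preloading has no effect, turn to missing partners, membranes or phosphatases.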